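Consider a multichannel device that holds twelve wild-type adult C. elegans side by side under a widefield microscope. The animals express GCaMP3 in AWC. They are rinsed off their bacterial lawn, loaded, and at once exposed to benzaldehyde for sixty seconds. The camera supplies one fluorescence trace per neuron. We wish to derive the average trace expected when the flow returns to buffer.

Write each trace as (F − F₀)/F₀ = g·r(t) + noise, where F₀ is baseline fluorescence, r(t) is the starved response, and g describes feeding state. Averaging suppresses noise and leaves g·r(t). Assuming that food merely weakens the response puts g somewhat below one. However, feeding can switch the response off, making g approximately zero. The predicted average is therefore flat.

To recover r(t), first hold the animals on food-free agar. Laboratories report mixed results, so check g yourself using separate groups deprived for 0 to 120 minutes, and adopt the shortest reliable interval.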